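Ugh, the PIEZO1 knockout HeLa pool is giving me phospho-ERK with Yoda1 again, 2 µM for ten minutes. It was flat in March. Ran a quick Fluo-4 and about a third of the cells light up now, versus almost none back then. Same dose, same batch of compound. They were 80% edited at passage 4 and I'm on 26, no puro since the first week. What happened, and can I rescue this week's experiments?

Most likely, cells with working PIEZO1 have expanded over those 22 passages. An 80% edited pool includes wild-type and in-frame alleles, and a third responding could easily explain your phospho-ERK. Puro won't reliably help, since resistance doesn't guarantee knockout.

- Thaw your earliest vial today, check it by Fluo-4 after two or three days, and use it within five passages.
- If you have no vial, sort the Fluo-4-loaded cells that stay dim in Yoda1, allow 48 hours' recovery, and retest.
- If neither fits this week, use PIEZO1 siRNA in parental cells for 48 to 72 hours.

Treat recent data as partial knockout, and confirm the drift by Sanger sequencing and ICE on early and late DNA. Longer term, bank two or three validated clones.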